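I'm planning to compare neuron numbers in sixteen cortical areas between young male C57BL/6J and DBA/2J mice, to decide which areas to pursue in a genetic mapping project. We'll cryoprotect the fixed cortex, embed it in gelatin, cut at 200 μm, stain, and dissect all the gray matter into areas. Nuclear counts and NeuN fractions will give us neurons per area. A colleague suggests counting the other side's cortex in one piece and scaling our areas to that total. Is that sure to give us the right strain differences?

No. It is a workable correction, but it has not been independently validated. It assumes that the two hemispheres are alike and that all regions and cell types lose the same proportion. It leaves each area's percentage unchanged and cannot undo selective loss. Your scaled totals will match the intact ones automatically, so that match is no evidence of success.

Do collect the intact side, though. In your preparation, regional sums come out roughly a quarter to a third below whole cortex, and the regional data alone may show nothing unusual. That could reflect tissue lost during cutting and dissection, or white matter and bordering tissue included only in the whole sample. In the second case, automatic scaling would inflate your gray matter numbers.

Here is how I would run it.

First, reserve an unsectioned hemisphere from every mouse of both strains and count its cortex whole. Use one definition of the outer borders and one white matter rule on both sides.

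Second, pool the other side's pieces by area, saving the leftovers. Homogenize each area in a 1 ml glass homogenizer with a total of 500 μl of DAPI-containing dissociation solution, and take the counting sample without washing.

Third, in a few pairs from each strain, count the sectioned side's white matter and trimmings that fall inside the intact outline. Keep these counts separate, then add them to the regional sum.

Fourth, let that comparison decide. If no gap existed, leave the data alone. If the leftovers fill it, correct only for any gray matter you missed. If a consistent deficit remains, try your colleague's scaling in this form:

F = intact total cells / summed cells from matching sectioned tissue

Multiply each mouse's regional neuron counts by its own F before calculating strain means. Then choose your mapping targets from the resulting strain comparison, and show the raw counts and individual factors alongside it.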